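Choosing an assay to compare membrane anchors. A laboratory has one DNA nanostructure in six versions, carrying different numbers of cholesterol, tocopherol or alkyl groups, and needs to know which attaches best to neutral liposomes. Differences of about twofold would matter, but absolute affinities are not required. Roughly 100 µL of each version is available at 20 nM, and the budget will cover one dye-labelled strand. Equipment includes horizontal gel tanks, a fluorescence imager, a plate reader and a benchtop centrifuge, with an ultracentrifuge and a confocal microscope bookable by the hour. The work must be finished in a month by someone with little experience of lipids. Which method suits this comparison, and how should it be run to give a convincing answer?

Use an agarose gel shift, titrating liposomes against a fixed amount of each structure and measuring loss of the free band. It needs little material, is easy to learn and can resolve twofold differences with side-by-side repeats. Spend the dye budget on a Cy5 strand that binds all six versions, away from the anchors. If they have no shared docking site, post-stain with SYBR Gold.

Buy POPC, hydrate it at 10 mM in 50 mM HEPES, 500 mM NaCl, pH 7.6, and extrude it 21 times through a 100 nm membrane at room temperature. Mix 10 µL reactions containing 2 nM structure with no lipid or seven lipid concentrations, and incubate for an hour. Begin with a wide pilot from about 1 µM to 2 mM, then use twofold steps around the midpoints. A pilot and three repeats consume about a third of each stock, before buffer-exchange losses.

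Include an anchor-free version, because magnesium alone can stick DNA to neutral lipids, even when it comes only from the running buffer. Exchange the structures into the liposome buffer by spin filtration (100 kDa for origami), so that NaCl stabilises them instead. Load with Ficoll or glycerol, avoiding detergent, and run an ice-cooled 1.5% gel in magnesium-free 0.5× TAE at about 65 V for 90 minutes. This doesn't work everywhere, so first check that the anchor-free version survives exchange, ideally by AFM or electron microscopy, and gives a sharp, unshifted band at the highest lipid concentration. If it deteriorates, try more NaCl, then the least magnesium that preserves it, repeating that control.

Normalise each free band to its lipid-free lane and compare the lipid concentrations giving half binding. Repeat with three independent vesicle preparations, testing all six against each, and report ratios to one reference version with confidence intervals. Inspect the lipid-free lanes carefully, since heavily modified versions can aggregate and leave a misleading minority to be measured. If the best versions all deplete at the same very low lipid concentration, reduce the DNA and retest.

Allow a week for the pilot and two for repeats, then confirm the top two by flotation in the ultracentrifuge. Flotation is also the better main method if the structures stick in the wells without lipid. Confocal imaging of giant vesicles shows membrane localisation nicely, but is harder for a beginner to quantify.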